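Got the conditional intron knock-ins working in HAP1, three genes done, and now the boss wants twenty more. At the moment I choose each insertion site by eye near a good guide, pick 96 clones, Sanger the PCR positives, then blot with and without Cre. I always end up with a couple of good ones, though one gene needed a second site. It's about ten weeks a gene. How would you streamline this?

I'd run them in staggered batches of six to eight and test each edited pool before cloning. Your method works, so the big savings come from overlapping genes and dropping bad sites early.

Design all twenty at once with a script, choosing two sites per gene. Look for a good exonic splice junction consensus within about 10 bases of a cut, in an early coding exon shared by all expressed isoforms. Keep the resulting stops well over 55 bases upstream of the last junction for nonsense-mediated decay, aim for at least 60 bases in each half of the split exon, and prefer exons whose skipping shifts the frame. Have the script check that losing just the downstream half also gives a frameshift and an early stop, because the cassette's donor can splice straight to the next native exon and bypass the cassette's stops. This varies between alleles and its frequency is unknown, but the precaution is cheap and splice scores can miss it. Rank candidates with SpliceAI, using your three successes and one failure as a sanity check, and make sure insertion destroys the guide target.

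Order all guides, donors, primers and antibodies together. Electroporate the two sites separately with Cas9 RNP, and try about 1 µM AZD7648 for 24 hours to boost HDR, piloting it on a finished gene. It can promote large deletions, so check final clones by long-range PCR. Around day three, measure knock-in by amplicon sequencing with primers outside the homology arms. Clone the better pool and freeze the other as your backup.

Let that frequency set the picking. At 20% correct insertion, 24 to 32 clones is plenty, while below 5% I'd switch sites or enrich by ouabain co-selection with an ATP1A1 edit. Sort small single cells to favor haploids, screen crude lysates, and sequence barcoded positives together on one nanopore run.

Take just three clones per gene into the Cre test, using Cre mRNA or TAT-Cre. Keep the blot, with parental cells alongside, because it shows whether the intron lowers expression before Cre. Where antibodies are poor or a blot looks wrong, use RT-PCR between the flanking exons and qPCR from the downstream half into the next exon, since distant assays also count skipped transcripts. Check ploidy before banking, since HAP1 diploidizes readily.

Budget roughly eight weeks per batch. Starting one every three weeks should finish all twenty in four to six months, including repeats.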